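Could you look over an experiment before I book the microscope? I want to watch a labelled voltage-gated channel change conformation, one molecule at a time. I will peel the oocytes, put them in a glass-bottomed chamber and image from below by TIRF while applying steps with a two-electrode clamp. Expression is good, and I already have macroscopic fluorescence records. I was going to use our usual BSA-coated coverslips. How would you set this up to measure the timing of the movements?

I would change the coating first. BSA discourages adhesion, but you need a conducting space under the cell. With only nanometres of saline there, the imaged membrane can take around ten milliseconds to charge, and your electrodes will not reveal the lag.

Use polyethylenimine with a molecular weight near 750,000. You might expect a polycation to glue the membrane down, but this one provides a hydrated cushion thin enough for TIRF. Cover thoroughly cleaned glass with about 8.6 mg/mL in recording saline for half an hour. Rinse it well with saline, leave the chamber full and lower the peeled oocyte into place.

Spend your first session imaging the voltage dye di-8-ANEPPS from below, on both treated and untreated glass. You want charging several times quicker than the quickest movement you care about. If you fall short, modify the coating or make the contact smaller.

Next, make sure you can still see single molecules and that their averaged traces match your macroscopic records. Nobody should assume submillisecond performance from this cushion, so back up rapid events with cut-open voltage-clamp fluorimetry.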